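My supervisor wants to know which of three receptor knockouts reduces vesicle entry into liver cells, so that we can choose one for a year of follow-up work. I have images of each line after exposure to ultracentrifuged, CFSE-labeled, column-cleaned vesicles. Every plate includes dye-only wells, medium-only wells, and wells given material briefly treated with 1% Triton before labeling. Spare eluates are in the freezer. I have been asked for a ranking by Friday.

A ranking only identifies a vesicle receptor if the puncta come from vesicles. Protein aggregates can also bind CFSE and pass through the column, so I could end up selecting a receptor that clears aggregates.

I cannot fix that by subtracting the Triton wells. They may retain almost the full signal even with clean dye-only and medium-only wells, and some of that signal could be surviving vesicles.

First I will calculate 100 × (Triton − dye-only) / (untreated − dye-only) in the parental line, with a confidence interval across preparations. Then I will compare the paired eluates by particle counting, fluorescence and electron microscopy, using fresh material if freezing has affected them. Remaining bilayers would send me to test more detergent and longer exposure. Fluorescent particles without bilayers would justify a density gradient. These are sensible precautions with little direct validation, so I must recheck afterward.

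If the residual is high, Friday's table will rank effects on cell-associated CFSE-labeled material, and I will recommend resolving its source before we commit to a receptor.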